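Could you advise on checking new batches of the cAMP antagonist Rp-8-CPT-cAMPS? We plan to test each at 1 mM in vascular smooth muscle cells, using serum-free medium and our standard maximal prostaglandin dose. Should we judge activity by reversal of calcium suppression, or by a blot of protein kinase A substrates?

Your first option scores a distant effect of a very strong stimulus. Such effects often have activity to spare, so partial inhibition leaves no mark. Parasitologists find something similar when heavy interferon induction hides a kinase's inhibition of protein recruitment to vacuoles, possibly by supplying excess target.

Your prostaglandin probably activates far more kinase than calcium suppression requires, and you would end up rejecting good batches.

Use the blot, which doesn't share that functional reserve. Run basal, prostaglandin and 8-Br-cAMP wells, each with and without antagonist, matching the two stimuli for band intensity. An active batch should abolish the analog's increase over basal and remove only part of prostaglandin's. Accept that pattern even if maximal calcium suppression is unchanged.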